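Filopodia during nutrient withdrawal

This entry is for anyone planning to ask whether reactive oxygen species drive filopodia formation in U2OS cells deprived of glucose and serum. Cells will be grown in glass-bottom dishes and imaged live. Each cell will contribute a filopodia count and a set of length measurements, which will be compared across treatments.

The rise in filopodia counts in starved U2OS cells depends on H₂O₂, so this procedure removes and supplies that molecule directly. Do not substitute propyl gallate as the inhibitor. At 20 µM it increases filopodia number beyond the starvation level, which invites the false conclusion that ROS are not involved.

1. Label the cells with LifeAct. This makes thin actin protrusions visible in living cells.

2. Set aside two fed dishes. One provides the untreated baseline, and the other will receive peroxide.

3. Rinse the remaining dishes twice with PBS. Leftover medium would carry glucose and serum into the assay.

4. Prepare glucose-free DMEM with 20 mM HEPES and 5 mg/mL BSA. Use it for a two-hour incubation of all rinsed dishes, with the additions below, so that they share the same base medium.

5. Starve one dish with 60 µg/mL catalase and one without. This is the comparison that answers the question. Catalase destroys H₂O₂ in the medium and strongly inhibits filopodia formation.

6. Give another starved dish the same amount of heat-inactivated catalase. This distinguishes enzyme activity from the effect of extra protein.

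7. Add glucose back to another rinsed dish. Starvation removes two things at once, and this control separates glucose loss from serum loss.

8. Treat one fed dish with 0.2 mM H₂O₂ for two hours. Peroxide induces filopodia in fed cells, reproducing the response without nutrient withdrawal.

9. Image all dishes with the same settings, and score number and length separately. A combined score can obscure a change that affects only one of them.

10. Compare the catalase dish with its starved controls, and the peroxide dish with the fed baseline. Report suppression by active enzyme, together with induction by peroxide, as showing that the response depends on H₂O₂.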